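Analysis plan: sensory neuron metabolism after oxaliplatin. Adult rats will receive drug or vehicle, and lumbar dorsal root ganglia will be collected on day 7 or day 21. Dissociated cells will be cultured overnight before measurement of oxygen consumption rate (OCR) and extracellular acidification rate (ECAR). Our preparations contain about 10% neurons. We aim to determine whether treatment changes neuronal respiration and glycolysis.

Cultures will initially remain unpurified. Although cell counts suggest a large glial contribution, the much larger neurons can dominate ECAR as well as OCR, and purification risks losing the biggest ones. Evidence for this expectation is limited, so we will check it in both groups.

Shortly after plating on uncoated plastic, sister wells will be washed repeatedly with medium, removing loosely attached neurons and leaving adherent non-neuronal cells. A stained pilot will set the timing and wash number. Washed and mixed wells will receive identical injections the next day. NeuN and DAPI counts must then confirm neuronal depletion and plentiful remaining cells.

For each background-corrected readout, at baseline and under stimulation, we will calculate:

Non-neuronal share = (washed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in washed wells).

If this share cannot plausibly explain the treatment effect, we will retain the mixed preparation. Otherwise, we will enrich neurons or report mixed-culture results. Rates per nucleus will be compared within same-plate oxaliplatin and vehicle pairs, after confirming similar neuronal proportions at both timepoints.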